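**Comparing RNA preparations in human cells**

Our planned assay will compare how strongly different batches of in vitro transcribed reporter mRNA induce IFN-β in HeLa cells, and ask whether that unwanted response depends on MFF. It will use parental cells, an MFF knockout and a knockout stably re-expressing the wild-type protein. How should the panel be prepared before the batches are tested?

1. **Treat the add-back as untested, even with a good band or fragmented mitochondria.** In mouse embryonic fibroblasts, stable wild-type Mff can fail to restore cytokines through heavy phosphorylation at S146 (isoform 8 numbering). That failure has not been demonstrated in HeLa cells, but it would make MFF seem irrelevant to your RNA.

2. **Apply a standard stimulus first.** Transfect parental, empty-vector knockout and add-back cells with 1 µg/mL low-molecular-weight poly(I:C), so that batch quality cannot confuse the check.

3. **Read IFN-β mRNA at 8 h against unstimulated wells.** Late sampling can mask a deficit. Confirm that your knockout has one, then look for clear recovery toward parental induction.

4. **Blot a failing line for phosphorylated and total MFF.** This helps show whether the fibroblast explanation applies.

5. **Try transient wild-type MFF next.** It rescues in the mouse cells, as does stable S146A. If you need the mutant, locate the equivalent serine in your isoform, because numbering differs.

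6. **Repeat the stimulation on any replacement.** Compare the mRNA batches using whichever add-back restores early induction.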